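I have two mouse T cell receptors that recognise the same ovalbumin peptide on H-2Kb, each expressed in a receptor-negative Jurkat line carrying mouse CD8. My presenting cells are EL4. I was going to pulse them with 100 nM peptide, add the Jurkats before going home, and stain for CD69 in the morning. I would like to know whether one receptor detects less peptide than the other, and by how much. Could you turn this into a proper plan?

Move the harvest to about 4 hours. CD69 builds towards a ceiling, and by morning the less sensitive line may have joined the better one there. Even a roughly tenfold gap in early sensitivity can disappear at a dose that would have separated the lines that afternoon.

1. Check that the lines have similar surface CD3 and similar tetramer binding relative to CD3.
2. Pilot harvests at 2, 4, 6 and 20 hours. Pick a time when the stronger line is above background and still climbing. Four hours rests on limited evidence, so let this pilot adjust it.
3. Label the EL4 cells with a tracking dye and pulse them with a broad peptide dilution series. One dose cannot tell you how large the gap is.
4. Combine 100,000 Jurkats with 50,000 EL4 cells per well, in triplicate.
5. Include vehicle-treated EL4 cells, receptor-negative Jurkats, and each line on plate-bound anti-CD3.
6. Stop everything at the chosen early time, including the anti-CD3 wells, where a sluggish line could also catch up overnight.
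7. Stain for viability, CD3 and CD69. Gate on live, dye-negative cells and record both CD69 intensity and percentage positive.
8. Choose a response level on the rising part of both curves. Divide the dose the weaker receptor needs to reach it by the dose the stronger needs.

That ratio is your sensitivity gap. Attribute it to the receptors only if the anti-CD3 responses match, because otherwise the lines may differ in general signalling capacity. If the curves overlap, sample sooner or measure CD3ζ phosphorylation before calling the receptors equivalent.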